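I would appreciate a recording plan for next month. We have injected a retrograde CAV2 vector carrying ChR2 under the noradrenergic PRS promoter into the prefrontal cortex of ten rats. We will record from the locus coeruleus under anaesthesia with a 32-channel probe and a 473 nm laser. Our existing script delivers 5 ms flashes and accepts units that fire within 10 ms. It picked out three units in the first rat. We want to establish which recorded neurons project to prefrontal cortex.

The most important change is to let firing during 1 s pulses determine which units are tagged.

Locus coeruleus neurons charge slowly, and retrograde delivery produces modest photocurrents. A cell that reaches threshold in 6 ms with 300 pA may need 50 ms with 60 pA, long after your flash ends. Your script could miss roughly a third to a half of the light-excited units. Its time limit is there to reject synaptic excitation, but these cells appear to inhibit their untransduced neighbours.

Pilot the repeats, intervals and significance threshold below, then fix them.

1. Advance while probing with light so that you find silent cells. Collect two minutes of baseline, and look for broad spikes and a burst followed by a pause when you pinch the opposite hindpaw.
2. Apply ten to twenty 1 s pulses at about 20 mW, separated by 15–20 s, or more if recovery is incomplete.
3. Pair each pulse's spike count with the count from the second before it. Accept units with a consistent rise (paired permutation test, p < 0.01) and evoked waveforms that match spontaneous ones.
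4. Score unchanged or inhibited units as untagged, provided neighbours respond. Use "ambiguous" only for bad isolation, erratic responses or uncertain illumination. Putting slow units there loses them all over again.
5. Run twenty pulses each at 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability, but never withdraw a tag because of them.

Afterwards, confirm that expression is limited to dopamine β-hydroxylase-positive cells, and return to strict timing if it is not. Unresponsive neighbours argue against heating or arousal, and opsin-free rats test for light artefacts. Untagged cells may still project to cortex.

The supporting evidence is thin, partly from young rat slices, and mixed across laboratories. Check it in your animals by collision testing, particularly where one cell's identity matters.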